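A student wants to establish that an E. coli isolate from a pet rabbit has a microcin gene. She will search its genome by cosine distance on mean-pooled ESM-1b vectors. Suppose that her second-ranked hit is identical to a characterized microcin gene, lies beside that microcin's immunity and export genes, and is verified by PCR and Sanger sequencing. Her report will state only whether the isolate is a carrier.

1. When does this kind of search mislead?

Cosine can rank a real microcin below the top five, so a carrier gets dismissed. Results differ between labs, and anyone reporting a negative should check retrieval of known microcins from a whole genome.

2. Does that threaten her claim?

No. She needs only to show presence, and the gene's identity and sequencing confirm it independently. Missing another microcin would not undo this one.

3. What should she do?

She should keep her cosine search and report that the isolate carries a microcin gene.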